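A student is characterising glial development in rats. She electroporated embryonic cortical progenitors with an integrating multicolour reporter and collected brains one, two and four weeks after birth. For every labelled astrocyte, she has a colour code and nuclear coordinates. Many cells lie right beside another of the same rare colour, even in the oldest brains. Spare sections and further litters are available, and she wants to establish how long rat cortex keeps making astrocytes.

**Question 1. Do the touching sisters at four weeks show that production continues?**

They do not. Their abundance reflects both how fast pairs form and how fast they part. In mouse cortex, the two rates fall together, leaving about a fifth of labelled astrocytes paired even once division has nearly ceased.

**Question 2. Which measurement answers her question?**

She should stain each age for Ki67, or give EdU before fixation, and calculate 100 × positive labelled astrocytes / labelled astrocytes scored for each rat. The decline in that value shows when production winds down. The percentage of cells within one nuclear diameter of a sister belongs on a separate graph describing arrangement.

**Question 3. Can she assume that rat sisters stall too?**

She must check, since stalling is only inferred from fixed tissue even in mice. She can fix rats 24 and 48 hours after EdU at two ages when cells still divide, then measure the gaps between EdU-positive sisters. Less widening at the older age indicates slower separation. Plentiful pairs after Ki67 has faded would support persistence.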